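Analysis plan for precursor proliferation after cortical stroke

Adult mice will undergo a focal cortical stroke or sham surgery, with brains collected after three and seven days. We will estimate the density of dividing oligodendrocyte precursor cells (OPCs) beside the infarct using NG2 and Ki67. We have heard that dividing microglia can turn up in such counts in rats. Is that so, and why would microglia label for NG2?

Yes. In adult male rat brain, dividing Iba1+ cells can label for NG2. Most likely some of them have NG2 of their own, though closely apposed OPC processes, phagocytosed protein or nonspecific staining might account for the signal instead. A cell that is truly Iba1+ falls outside an OPC count on each of these readings. Most dividing microglia also retain long processes, which makes branching an unreliable filter.

In young adult rats, dividing microglia rise about eightfold a week after 10 Gy, alongside a real increase in dividing presumptive OPCs. For mouse stroke, we will anticipate a possible overcount and measure it as follows.

1. Before staining the full series, we will label a few stroke and age-matched sham brains from each day for Ki67, NG2 and Iba1 together. Controls will comprise each stain alone and omission of the NG2 primary antibody.

2. We will acquire confocal stacks at 0.5 µm intervals. A cell will qualify as Iba1+ only when that signal encircles its Ki67+ nucleus. This class includes macrophages as well as microglia.

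3. For each group and day, c will be the number of triple-positive cells divided by all NG2+/Ki67+ cells.

4. We will calculate the corrected fold change as the pooled fold change × (1 − c_stroke)/(1 − c_sham). Pooling overstates the change only when c is greater after stroke.

5. Additional sections will be stained for NG2, Iba1 and PDGFRα. Nearly all NG2+/Iba1− cells express PDGFRα in adult rats. We will test whether this holds in our mice and whether NG2+/Iba1+ cells lack it.

If c is negligible in both groups, pooled counts will remain the primary outcome. If it is appreciable in either, we will provisionally define dividing OPCs as Ki67+/NG2+/Iba1− cells, subject to the PDGFRα check, and report both dividing populations per cubic millimeter for each day.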